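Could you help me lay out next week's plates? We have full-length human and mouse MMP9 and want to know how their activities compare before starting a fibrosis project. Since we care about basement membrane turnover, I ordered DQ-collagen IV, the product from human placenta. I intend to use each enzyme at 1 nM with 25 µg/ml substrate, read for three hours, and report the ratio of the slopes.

What stands out is the mouse enzyme paired with human collagen IV. Expect that trace to track the blank while the human trace rises, so your ratio could make a good mouse preparation appear dead. Base the comparison on gelatin instead.

1. Activate both enzymes with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35.
2. Read 25 µg/ml DQ-gelatin for 30 minutes, with dilutions around 0.25 nM human and 1 nM mouse enzyme. These starting points do not imply an activity ratio.
3. Where initial rates scale with enzyme, compare (sample slope − blank slope) / enzyme concentration.
4. Run your collagen plate as a check, because the negative mouse result is poorly documented. A flat mouse trace is specific to that pairing if human MMP9 digests the same lot and mouse MMP9 digests gelatin. Failure on both substrates points to activation or enzyme quality.

A flat trace would not tell you what happens with more enzyme, with mouse collagen IV, or in an animal's basement membranes.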